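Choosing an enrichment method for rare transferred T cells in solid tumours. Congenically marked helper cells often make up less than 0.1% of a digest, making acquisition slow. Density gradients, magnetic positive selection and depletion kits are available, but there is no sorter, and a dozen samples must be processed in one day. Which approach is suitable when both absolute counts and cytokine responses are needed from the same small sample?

I would count from a small unenriched aliquot and use magnetic positive selection on the congenic marker to enrich the rest for cytokines. Every enrichment loses cells unevenly, so absolute numbers should come from before that step.

Weigh each tumour and digest for about 30 minutes at 37°C with 1 mg/ml collagenase IV or D and 50 to 100 µg/ml DNase I. Avoid dispase, which cleaves CD4. Filter into a known volume and take 10% for viability, CD45, CD3, CD4 and congenic staining, adding counting beads and keeping washes to a minimum. Gate donors on the congenic marker, then split by CD4. Aim for at least 100 donor events, which gives about 10% counting error and requires 200,000 cells at a frequency of 0.05%. Total donors equal donor events divided by bead events, multiplied by beads added and then by ten.

Enrich the remainder with a biotinylated or PE-labelled congenic antibody and matching beads. Activated donors can become CD4-negative in tumours and co-produce cytokines less often, so CD4 beads could inflate your polyfunctional percentage. This may not happen in your model, which the unenriched aliquot will tell you.

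With a multi-position magnet, twelve samples take roughly an hour or two. Keep everything cold, filter just before loading, and check that the selection antibody does not block your staining clone. Stimulate for four to five hours with brefeldin A, using either 1 to 5 µg/ml peptide with congenically distinct splenocytes as presenters, or 50 ng/ml PMA with 500 ng/ml ionomycin for overall capacity. Include an unstimulated well. Multiplying the responding fraction by your donor count gives responders per tumour.

Selection on the congenic marker gives the greatest enrichment, but CD45 selection is better when leukocytes are scarce and you want to retain endogenous presenting cells. I would reserve a 40/80% Percoll gradient for very necrotic or fatty tumours, because it is slow and recovery varies. Depletion kits designed for spleen leave most tumour cells behind.

Before the real harvest, spike a known number of donor cells into an untransferred tumour digest and stain both the bound fraction and the flow-through. If recovery is poor or the tumours are tiny, stimulate the whole digest and accept longer acquisition.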